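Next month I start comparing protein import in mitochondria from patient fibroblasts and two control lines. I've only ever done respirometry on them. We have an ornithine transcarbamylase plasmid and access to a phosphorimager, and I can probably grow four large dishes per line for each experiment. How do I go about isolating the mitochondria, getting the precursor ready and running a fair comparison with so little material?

Use fresh, crude mitochondria and small radiolabelled imports. Four 15 cm dishes may give roughly 100 to 300 µg, so pilot on a control line first.

1. Match passage number, harvest at 80 to 90% confluence, and process all three lines together.
2. Homogenize on ice in 220 mM mannitol, 70 mM sucrose, 20 mM HEPES, pH 7.4, and 1 mM EGTA, using 20 to 30 strokes. Check breakage with trypan blue.
3. Spin at 800 g for 5 minutes, rehomogenize the pellet, and spin the pooled supernatants at 10,000 g for 10 minutes. Wash once and measure protein.
4. Meanwhile, translate OTC from a T7 or SP6 promoter in reticulocyte lysate with sulfur-35 methionine. Use one untreated batch for all lines.
5. Import with 20 to 25 µg of mitochondria and 5 µl lysate per 50 µl, in isotonic buffer with potassium acetate, magnesium, 2 mM ATP and 10 mM succinate. Take 5, 10 and 20 minute points at 37°C, plus an FCCP control.
6. Treat with 25 µg/ml proteinase K for 10 minutes on ice, stop with PMSF, pellet, and run alongside 10% input.

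Compare slopes of mature OTC across at least three independent preparations, normalized to a matrix marker such as citrate synthase. Check membrane potential with TMRM, because a respiratory defect can lower import indirectly. If material runs short, keep one early time point and the FCCP control.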